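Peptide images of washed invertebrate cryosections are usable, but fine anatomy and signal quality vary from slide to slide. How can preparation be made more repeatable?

I would standardise drying first, both before and after washing. Watery invertebrate tissue loses peptides if washed while still damp, and it can shrink and crack as the last solvent evaporates.

Cut at one thickness, usually 10 to 12 µm, thaw-mount quickly and vacuum dry for 20 minutes. Use fresh baths of fixed volume and temperature, starting with 30 seconds each in 70% and 95% ethanol, then two changes of absolute ethanol. Drain and dry every slide identically. Warm stored slides in their sealed container so that condensation cannot move the peptides.

To locate the variation, photograph a few sections after mounting, in the last bath, after drying and after matrix. Holes present from the start suggest ice damage, so freeze smaller specimens faster, with excess water blotted away. Lifting during washes calls for polylysine-coated ITO and gentler handling. Cracks appearing only after the last bath indicate drying stress. For those, try thinner sections or critical point drying from absolute ethanol, which avoids the surface tension of evaporation. An electron microscopy facility can usually do this, but compare peptide signal with an air-dried neighbouring section before adopting it.

If the anatomy survives but signal varies, look at the matrix. Fix the flow, nozzle temperature and number of passes, record humidity, and weigh a coverslip sprayed alongside to check the deposit. Blurred images with peptide signal outside the tissue suggest an overly wet spray or wash losses, while strong sodium and potassium adducts suggest insufficient desalting. Sublimation gives finer crystals, although peptides usually need a carefully timed rehydration afterwards.

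Finally, put a section from one reference homogenate block on every slide and add a peptide standard to the matrix. If only the reference and specimen weaken, suspect washing or extraction. If the standard falls too, check the coating and instrument. Randomise your biological groups across slides so that any remaining variation cannot masquerade as biology.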